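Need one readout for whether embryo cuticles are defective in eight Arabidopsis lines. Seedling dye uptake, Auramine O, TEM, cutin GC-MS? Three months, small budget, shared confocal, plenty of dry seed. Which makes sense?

Use toluidine blue on dissected embryos, which is cheap and fits three months if you sow now. Seedlings are quicker, but can leak even when their embryos were sound.

- Grow all lines with wild type and ideally a mutant with leaky embryos, tagging flowers as they open.
- Use fully expanded embryos that have not dried. Young wild type stains too, so find the age with a wild-type series and match stages across lines.
- Stain uninjured embryos in small baskets for one minute in 0.05% dye with 0.4% Tween 20, then rinse five times.
- Photograph a few dozen per line from each of three harvests, scoring the fraction stained and how extensively.

Meanwhile, stain four-day dark-grown seedlings as supporting evidence. Auramine O and TEM show structure and GC-MS composition, but a leaky cuticle can look continuous or have normal cutin amounts.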